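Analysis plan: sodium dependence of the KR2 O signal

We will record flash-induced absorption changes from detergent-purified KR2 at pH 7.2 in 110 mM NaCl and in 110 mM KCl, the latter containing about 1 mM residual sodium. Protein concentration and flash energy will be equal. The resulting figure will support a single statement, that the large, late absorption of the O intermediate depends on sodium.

Use the straightforward NaCl-to-KCl swap and compare the O amplitudes directly. For each trace, we will subtract the pre-flash baseline and read the amplitude at the same wavelength and over the same time window. We will report both amplitudes, their difference and the spread among replicates.

Potassium substitution becomes a problem when an argument rests on the small signal that remains. With KR2 in detergent at pH 7.2 and 1 mM sodium, O is scarcely detectable until 110 mM KCl is added, which produces a small signal. Laboratories differ in their results on this, so anyone interpreting that remainder should check their own sample against potassium-free buffer of equal sodium and pH. Naming the pumped ion would also require transport data.

Our statement concerns only the large signal. A large drop on replacing sodium supports it whatever causes the remainder, and the figure makes no claim about what is pumped in KCl. We will therefore proceed with the two planned buffers and judge sodium dependence from the size of the drop.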